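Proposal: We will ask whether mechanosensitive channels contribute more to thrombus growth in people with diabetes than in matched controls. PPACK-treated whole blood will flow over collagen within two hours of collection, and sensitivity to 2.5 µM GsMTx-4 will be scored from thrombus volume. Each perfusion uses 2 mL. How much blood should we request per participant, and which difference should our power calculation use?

Review: Both figures depend on equating drug sensitivity with one pathway's contribution. When a drug disturbs a second route to the same outcome, that route gets counted too. In dendrites, T-type calcium channel blockers also shrink the voltage spike that opens other channels, probably inflating the T-type share.

Your second route is P2X1, the ATP-gated channel that helps thrombi grow in whole blood. GsMTx-4 at this concentration takes about 40% off its calcium response. Sensitivity relative to vehicle may thus overstate mechanosensing, and a group difference in ATP signalling could pass for your hypothesis.

Budget for four perfusions, so 8 mL plus dead volume, with extra to verify full P2X1 block. The arms are vehicle, GsMTx-4, 1 µM NF449 and both drugs. Score each participant by the percentage fall from NF449 alone to NF449 plus GsMTx-4. Estimate that score's variance in a pilot, and power the study on its difference between groups.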